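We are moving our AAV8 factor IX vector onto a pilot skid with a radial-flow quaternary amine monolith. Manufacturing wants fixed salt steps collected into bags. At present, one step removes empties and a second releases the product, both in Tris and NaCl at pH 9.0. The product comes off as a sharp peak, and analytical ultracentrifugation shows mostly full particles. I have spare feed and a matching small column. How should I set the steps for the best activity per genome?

The customary design releases all full capsids in one step and diverts the tail to waste. However, that step also releases full capsids with an externalized VP1 N-terminus, which appear less potent. In your buffer they elute so close to normal capsids that adjusting salt alone will do little. Magnesium opens the gap, so establish that separation before fixing any steps.

1. Prepare A from 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188. Prepare B as A with 1 M NaCl. Do not substitute the familiar 2 mM magnesium, which is unverified for AAV8.
2. Equilibrate the small column in A. Load feed diluted in A without magnesium to keep conductivity low, then wash with complete A.
3. Run a linear gradient to about 250 mM NaCl and strip. Look for empties, the main full peak, and a late peak. If resolution is poor, compare 2, 5, and 10 mM magnesium in small runs.
4. Use those conductivities to set an empty-capsid wash and a product step that leaves the late material bound. Keep magnesium constant across the steps. The late peak can contain both empty and full particles, so A260/A280 alone cannot set the boundary.
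5. Neutralize the bags promptly, since days at alkaline pH make normal capsids elute later too.
6. Reinject samples from each skid fraction on the small gradient to confirm their positions. Probe intact particles with an antibody to the VP1-unique region, using capsids heated at 60°C for 15 minutes as the positive control.
7. Measure transduction over several equal genome doses.

The potency evidence is weak, so let that last assay decide whether the yield loss is worthwhile. If you discard a tenth of the genomes, activity per genome can rise by only about 11%, assuming activities add.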